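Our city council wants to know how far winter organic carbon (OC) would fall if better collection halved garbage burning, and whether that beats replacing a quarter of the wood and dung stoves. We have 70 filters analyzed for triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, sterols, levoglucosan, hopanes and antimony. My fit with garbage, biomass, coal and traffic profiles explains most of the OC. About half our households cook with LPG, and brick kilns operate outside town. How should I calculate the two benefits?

Your collection benefit is proportional to the garbage estimate, so first restore the source missing from your fit, which is LPG. Gas combustion can emit little OC but abundant PAHs. Without it, garbage and coal can take over those PAHs and gain much more OC than gas ever contributed. Triphenylbenzene is only one weighted constraint against that. Your projected benefit could be about half again as large, with hardly any sign in the fit statistics.

1. Add LPG to the base chemical mass balance, substituting natural gas if necessary. Keep it even if it receives only 1–2% of OC.

2. Fit triphenylbenzene with the PAHs, odd and even alkanes and your other organic markers. Use the modified pseudo-inverse normalized matrix to learn which species determine garbage.

3. Test whether kilns can be separated from biomass. If you must exclude them, tell the council that their OC may be unassigned or counted under other sources, including stoves.

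4. Repeat the run with gas alone removed. Compare every source, the residuals, R² and χ². Too much predicted triphenylbenzene suggests garbage is covering for another source. Explaining most of the OC does not vindicate your original model.

5. With gas included, change garbage and biomass profiles one at a time. A smoldering profile can nearly double garbage, and biomass can move severalfold. Use stigmastanol as evidence for dung.

6. Compare triphenylbenzene with fine-particle antimony as a qualitative check, expecting only moderate correlation.

7. For each run, calculate the collection benefit as 0.5 × garbage OC. The stove benefit is at most about 0.25 × biomass OC, assuming typical stoves are replaced. Divide both by measured OC.

Present the base benefits with their ranges, and say whether the ranking survives the reruns. The rough sizes I have given rest on limited evidence, so do not use them to rescale your existing result.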